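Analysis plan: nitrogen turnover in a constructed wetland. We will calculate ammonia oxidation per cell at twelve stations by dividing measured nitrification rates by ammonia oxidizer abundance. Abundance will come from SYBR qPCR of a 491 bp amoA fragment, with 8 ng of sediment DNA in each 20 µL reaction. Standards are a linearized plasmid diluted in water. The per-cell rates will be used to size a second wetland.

Add non-target DNA, such as pUC19 checked for primer sites, at 0.05 ng/µL final to the master mix for all standards, samples and blanks. Long amplicons can amplify poorly in nearly DNA-free standards despite an acceptable standard curve, inflating abundance severalfold and understating per-cell rates.

Before calculating rates, load fluorescence without baseline subtraction into LinRegPCR, which estimates baselines and fits log10 fluorescence against cycle over four to six exponential cycles. Efficiency is 100 × (10^slope − 1) percent. Require standards and sediments to agree within the range of 70–110%. Evidence is limited, so pilot our mix with and without carrier.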